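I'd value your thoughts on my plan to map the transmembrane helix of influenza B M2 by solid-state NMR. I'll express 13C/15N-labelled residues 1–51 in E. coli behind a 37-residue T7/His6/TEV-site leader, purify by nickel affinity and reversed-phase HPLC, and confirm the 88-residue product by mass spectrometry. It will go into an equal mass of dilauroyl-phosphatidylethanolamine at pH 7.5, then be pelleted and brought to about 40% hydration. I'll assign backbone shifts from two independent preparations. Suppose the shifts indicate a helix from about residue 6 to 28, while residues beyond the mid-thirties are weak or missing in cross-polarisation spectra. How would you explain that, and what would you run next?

I'd read that as one transmembrane helix with a mobile C-terminal tail. Residues 6–28 give roughly 35 Å of helix, enough to span the bilayer, and motion beyond it would average the dipolar couplings that cross-polarisation needs. Could the long leader be distorting things? It would have to pack against a lipid-buried helix, which is unlikely for a largely polar, flexible tag that should sit in the water, so I'd keep the construct. Next I'd run INEPT-based spectra with the lipids fluid, expecting sharp, near-random-coil signals from the tail and tag. Then I'd repeat cross-polarisation on a frozen sample, where the missing intensity should return, though with broader lines.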